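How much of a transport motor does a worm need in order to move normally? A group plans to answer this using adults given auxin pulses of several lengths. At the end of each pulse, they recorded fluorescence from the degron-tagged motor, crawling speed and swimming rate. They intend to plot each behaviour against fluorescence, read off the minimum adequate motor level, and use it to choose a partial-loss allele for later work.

The proposed plot assumes that behaviour reflects the protein present at that moment. Consider how each point is actually produced.

Let p(t) be motor abundance relative to control, and let behaviour i require a sustained level θᵢ. Abundance falls below that level at time aᵢ, but function continues for a lag Lᵢ. Previously delivered cargo might explain such a lag, although this is untested. Failure begins at

Tᵢ = aᵢ + Lᵢ.

For a pulse of length P with aᵢ < P < Tᵢ, little motor remains but movement looks normal. The plot then underestimates θᵢ, and the chosen allele could be far too severe.

If abundance takes a further time Rᵢ after removal to regain θᵢ, the total shortage is

Dᵢ = P + Rᵢ − aᵢ.

Failure becomes possible when Dᵢ > Lᵢ, or equivalently P + Rᵢ > Tᵢ. Because Rᵢ can be days, one behaviour may fail off auxin while another with a lower requirement recovers. The procedure follows from these relations.

1. Above all, measure each Tᵢ under continuous auxin from about 1 to 24 hours. Use adults, because delays depend on stage, and stagger starts to equalise testing age.
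2. Exclude normal scores taken before Tᵢ as evidence that a motor level is sufficient.
3. Follow p(t) after every pulse length, counting washout hours towards the shortage. Use the shortest effective pulse to examine reversal.
4. Measure both behaviours at removal and 24 and 48 hours later against age-matched controls, labelling each unaffected, recovering, persistently impaired or delayed.
5. Compare untreated tagged worms with and without TIR1 to reveal sensitivity to chronic partial loss.
6. Take a level that supports normal behaviour for well beyond Tᵢ as a provisional upper bound on θᵢ.

Continued impairment at partial abundance could reflect either a higher requirement or damage. This threshold model is a simplification, so confirm its prediction in the chosen allele.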